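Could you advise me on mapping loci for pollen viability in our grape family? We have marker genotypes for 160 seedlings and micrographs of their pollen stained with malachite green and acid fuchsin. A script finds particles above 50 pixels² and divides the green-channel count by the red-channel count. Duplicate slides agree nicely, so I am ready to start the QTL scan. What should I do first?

Check the phenotype first. Some genotypes carry small stained blobs on viable grains, probably expelled cytoplasm, which count only in green. They inflate viability reproducibly, so you could end up mapping blob formation.

Measure hand-identified grains across the family. Keep the red minimum below the smallest aborted grains, but raise the green minimum to just below the smallest viable ones. Recalculate 100 × green / red from summed counts. The effect in your family is unknown, so inspect the discarded objects and hand-count the seedlings that change most. Then map the corrected values.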